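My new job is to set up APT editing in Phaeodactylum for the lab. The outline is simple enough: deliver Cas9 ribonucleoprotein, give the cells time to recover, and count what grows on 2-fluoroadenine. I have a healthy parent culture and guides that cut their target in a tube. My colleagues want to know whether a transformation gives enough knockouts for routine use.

A quick count from plates containing only the drug would understate what we can get, and I might blame delivery. I need 5 µg/ml adenine alongside the 10 µM 2-fluoroadenine. My instinct was to skip it, as it sickens the parent and the mutants are missing its salvage enzyme. Yet it markedly increases the number of new knockouts that form colonies, and selection holds. Since the gain is sparsely documented, I will try half of my first transformation each way, with guide-free controls, and compare confirmed mutants per cell plated.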